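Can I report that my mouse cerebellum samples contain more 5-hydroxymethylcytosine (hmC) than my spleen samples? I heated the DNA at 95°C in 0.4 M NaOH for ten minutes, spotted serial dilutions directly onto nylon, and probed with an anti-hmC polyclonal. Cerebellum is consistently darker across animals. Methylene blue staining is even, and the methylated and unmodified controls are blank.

Yes, you can. There would be reason to hesitate if you had probed double-stranded DNA, where an antibody may recognize hmC opposite methylcytosine or hmC but largely miss it opposite plain cytosine, despite blank controls. Your hot alkali treatment separated the strands before spotting, so there is no opposite cytosine to influence binding.

Analyse the blot as usual. Subtract background, choose dilutions within the linear range, normalize to methylene blue, and compare across animals. Report the result as a higher relative hmC level in cerebellum.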